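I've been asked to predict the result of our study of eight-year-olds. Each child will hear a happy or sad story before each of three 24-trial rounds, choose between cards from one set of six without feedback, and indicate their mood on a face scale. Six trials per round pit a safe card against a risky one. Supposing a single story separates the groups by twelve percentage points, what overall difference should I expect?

I could answer twelve only if a treatment given again works as well as it did when new. Living systems often respond less as exposure goes on, probably by adapting. Zebrafish larvae given fresh kinase inhibitor daily can regain the very phosphorylation it blocks, possibly by making more kinase, while their heart defects persist.

Our stories are the fresh doses, and the face scale could be the lingering sign that falsely reassures me. If card choices recover underneath it, the average will fall short of twelve, and we'll underrate children's sensitivity.

I know that repeated film clips can go on shifting reported mood while their influence on choices drops steeply, for unknown reasons. Three evenly loaded blocks may lose a third to a half of the effect. That would leave us six to eight points, though for children and stories it's only a guess. I'll ask for a pilot showing the choice gap round by round. Unless the gap is stable, all eighteen risk trials go after the first story, and that round becomes our primary test.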